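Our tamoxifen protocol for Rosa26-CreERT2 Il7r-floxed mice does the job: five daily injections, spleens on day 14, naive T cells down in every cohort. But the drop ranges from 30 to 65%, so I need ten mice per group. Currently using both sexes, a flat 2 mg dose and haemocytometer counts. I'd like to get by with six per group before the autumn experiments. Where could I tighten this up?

My best bet is uneven deletion, since a flat 2 mg gives a 20 g female 50% more per gram than a 30 g male. Dose at 75 to 100 mg/kg, dissolve the tamoxifen fully, and match ages within two weeks. Use one sex, or balance them and include sex in the analysis.

Check CD127 loss on naive T cells, ideally in blood around day 7, before undeleted cells become enriched. If it varies, work on delivery. If it's uniform, suspect counting, and switch to counting beads on a fixed fraction of the whole spleen. Keep tamoxifen-treated Cre-only controls.

First, plot your existing results against weight and sex. Six per group needs roughly a quarter off your standard deviation, so confirm that in one pilot cohort before autumn.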